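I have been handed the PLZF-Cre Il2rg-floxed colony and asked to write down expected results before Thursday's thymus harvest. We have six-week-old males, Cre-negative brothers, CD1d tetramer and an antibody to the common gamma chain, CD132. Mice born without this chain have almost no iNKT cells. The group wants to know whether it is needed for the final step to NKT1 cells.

My first thought is to write "NKT1 cells absent", but that assumes CD132 vanishes when PLZF appears. Cre needs time, misses cells and cannot remove receptor already made. With Il2rb, this driver can leave iNKT populations normal despite a severe germline defect. That evidence covers only one allele, so I need to measure ours.

I will sort stages 0 to 3, pooling thymi where necessary, and quantify excision by PCR. Most importantly, I will stain CD132 at each stage and calculate (deleted − background) / (stage-matched control − background). Without a reporter in the allele, my averages will include escapees, so I must read the histograms alongside the PCR.

A deleted fraction that climbs with maturation would suggest ongoing, tolerated excision, whereas a falling one would suggest that escapees are favoured. IL-15-induced STAT5 phosphorylation can test whether leftover receptor works.

I will predict severe loss only if most cells lack CD132 before they need it, which could include mature cells needing it to survive. Otherwise, normal counts are plausible and would not make the chain dispensable.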